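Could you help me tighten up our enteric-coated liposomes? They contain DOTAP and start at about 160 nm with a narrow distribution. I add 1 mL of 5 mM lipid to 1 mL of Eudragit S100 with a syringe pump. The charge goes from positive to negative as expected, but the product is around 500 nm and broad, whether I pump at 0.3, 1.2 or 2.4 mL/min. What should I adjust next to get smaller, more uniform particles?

Most people would cross off pump speed and add more polymer. But your additions lasted 200, 50 and 25 seconds (volume divided by rate), and all may be too slow. The first liposomes turn negative while positive ones are still entering, and the two probably stick together. Extra polymer alone does not stop this. Delivering everything within a few seconds lets the vesicles change sign together and repel each other, so test that first.

1. Record size, polydispersity index (PDI) and zeta potential for a fresh uncoated stock.
2. For each batch, put 1 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, on ice and stir at 1000 rpm.
3. Add 1 mL of your liposomes in one of three ways: at 1.2 mL/min, at 15 mL/min (250 µL/s, taking 4 seconds), or in one quick shot from a pipette. Make three batches of each and continue stirring for 30 minutes.
4. Pick the condition with reproducibly lowest size and PDI. A good coating may add some tens of nanometers with little broadening. Use zeta potential only to confirm adsorption, because it hardly responds to rate. You can call rate unimportant if the quick shot also fails to help.
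5. If the particles remain large, separately try harder stirring, a more dilute liposome stock and a higher DOTAP fraction.
6. In that case, also vary S100 in both directions, say 1.5 and 3.5 mg/mL, with everything else fixed. A shortage causes aggregation, but more polymer is not always better, and going above 2.5 mg/mL is exploratory.
7. Examine your best product by electron microscopy, since a low PDI can conceal clusters.

The rate advice comes from a single bench-scale formulation and its mechanism is inferred. Treat 250 µL/s as a starting point and let your own batches decide.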